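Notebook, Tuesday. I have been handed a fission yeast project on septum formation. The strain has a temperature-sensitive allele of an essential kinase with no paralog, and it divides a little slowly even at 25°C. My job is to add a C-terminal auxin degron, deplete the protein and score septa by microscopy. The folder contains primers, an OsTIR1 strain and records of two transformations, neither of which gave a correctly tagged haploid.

Records like these can arise when the tag removes a weakened protein's remaining margin, so correct integrants die before seeing auxin. I shouldn't count on trimming it, since budding yeast dbf2-2 dbf20Δ tolerates neither one nor three miniAID repeats. There, installing CDC14-TAB6-1 first permits growth, and inducing the three-repeat degron still halts it. I need an equivalent known downstream suppressor that won't mask septation defects. This is untested for my allele, so I'll tag a diploid heterozygous for the suppressor and dissect tetrads. If tagged spores need it, all my controls get it too.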